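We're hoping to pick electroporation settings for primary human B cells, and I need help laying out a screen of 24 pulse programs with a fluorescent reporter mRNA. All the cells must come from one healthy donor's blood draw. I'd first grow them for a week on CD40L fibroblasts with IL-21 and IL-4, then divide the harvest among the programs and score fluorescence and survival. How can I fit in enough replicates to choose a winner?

Drop IL-4 from the growth week, because your replicates depend on that harvest. In human blood B cells on CD40L feeders with IL-21, it reduces yield and viability, so you would have fewer cells, with more already dead before any pulse. Avoid IL-4-secreting feeders too, as they can more than halve the yield. You give up IgE, which your screen doesn't use.

Grow 1,000 B cells on 4,000 feeders per well in 96-well plates with 10 ng/mL IL-21, refeeding on days 3 and 5. On day 7, divide the live cells equally among the 24 programs and an unpulsed control, in as many complete replicates as the count allows.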